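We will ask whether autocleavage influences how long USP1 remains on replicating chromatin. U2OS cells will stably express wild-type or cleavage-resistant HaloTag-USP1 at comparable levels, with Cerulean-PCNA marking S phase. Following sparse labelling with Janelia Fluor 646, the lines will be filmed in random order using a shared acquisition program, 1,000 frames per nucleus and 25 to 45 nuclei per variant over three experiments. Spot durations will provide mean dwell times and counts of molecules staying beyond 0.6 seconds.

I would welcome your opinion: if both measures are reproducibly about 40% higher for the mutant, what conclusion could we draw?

The signal begins with dye covalently attached to HaloTag, so after autocleavage it follows only the tagged fragment. Shorter wild-type tracks could in principle reflect that fragment leaving while the remainder stays. However, an N-terminal tag remains on the large fragment containing most of USP1, and the cleaved pieces can remain associated through UAF1. Its departure is a reasonable measure of enzyme release.

A bound spot can also vanish through bleaching or defocusing. With the same dye and acquisition program, these losses should be similar between lines. They shorten apparent dwell times and tend to compress a real difference, so they are unlikely to create a 40% increase.

Finally, tracks become counts, which depend on how many molecules were labelled. Comparable expression and shared labelling limit that bias, and mean duration is largely independent of spot number when labelling is sparse.

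The result would support the conclusion that cleavage-resistant USP1 stays longer on chromatin in S-phase cells, and thus that autocleavage promotes its release. The 40% describes apparent dwell time rather than an exact change in dissociation rate, and PCNA identifies replicating nuclei without placing every binding event at a fork.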